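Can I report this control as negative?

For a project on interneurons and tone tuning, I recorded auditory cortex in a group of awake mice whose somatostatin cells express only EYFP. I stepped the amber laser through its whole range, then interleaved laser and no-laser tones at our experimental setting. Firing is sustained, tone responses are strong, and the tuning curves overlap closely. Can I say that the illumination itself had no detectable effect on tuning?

Yes. Report the paired difference with its confidence interval, accounting for mouse.

An initial bright series becomes a concern when it strongly silences interneurons, which may leave cortex persistently bursty and spoil both trial types. Your mice have no opsin, so the light never drove that silencing, and the ordinary reading stands.

For animals that do carry an inhibitory opsin, start dim and stop once spontaneous firing clearly rises. The lasting effect is unquantified and varies between labs, so check their light-off activity before and after exposure.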